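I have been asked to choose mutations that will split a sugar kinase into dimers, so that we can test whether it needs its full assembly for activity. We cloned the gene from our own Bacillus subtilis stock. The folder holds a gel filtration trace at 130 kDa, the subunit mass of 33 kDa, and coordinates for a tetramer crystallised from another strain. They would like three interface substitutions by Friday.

Before choosing an interface, I need to know that our protein has it. The ratio is nearly four, but a column reports hydrodynamic size after dilution. A compact or dissociating hexamer could elute there too, and I would be mutating contacts from the wrong assembly.

First I'll align our clone's actual sequence with the crystallised one, watching for cysteines, since a single difference can change the assembly. Then I'll run SDS-PAGE with and without reductant. A band near 66 kDa that disappears on reduction would indicate disulfide-linked pairs, which could build something larger.

The deciding measurement is mass independent of shape. I'll book mass photometry near 100 nM and native mass spectrometry in volatile buffer from about 0.2 to 20 µM, adding a DTT comparison if that band appears. I need to distinguish 132 from 198 kDa, remembering that photometry may miss free monomers.

If tetramers dominate at assay concentrations, I'll design from the coordinates. Otherwise I'll need a new model, with AlphaFold Multimer supplying only candidates. Friday's list stays provisional until I have the masses.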